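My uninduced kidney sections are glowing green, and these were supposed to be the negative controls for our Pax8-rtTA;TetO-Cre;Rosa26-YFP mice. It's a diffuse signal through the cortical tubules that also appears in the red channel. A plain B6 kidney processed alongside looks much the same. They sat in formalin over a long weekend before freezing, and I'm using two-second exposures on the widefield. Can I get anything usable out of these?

Yes, probably, if you detect the YFP with an antibody. This glow is autofluorescence, since it appears in both channels and in B6 kidney. Proximal tubules are naturally bright, prolonged formalin makes them brighter while weakening native YFP, and two-second exposures pick it all up. It isn't evidence of leaky Cre, although it could hide a little.

Stain spare sections with a polyclonal anti-GFP antibody, which recognizes YFP, starting around 1:500 overnight at 4°C. Use a far-red secondary such as Alexa Fluor 647, where kidney background is much lower. Try it with and without citrate retrieval at pH 6, on charged slides so the sections stay attached. If background persists, apply 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, checking a test section first because it can add some far-red haze.

Run induced, uninduced and B6 kidneys together, plus a section without primary antibody. Set the exposure on the induced sample and keep it fixed. Real recombination gives sharply outlined, filled cells that are absent from B6, so any such cells in uninduced mice indicate leak and should be counted as your baseline.

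If fluorescence is still unreadable, switch to anti-GFP with DAB, which avoids autofluorescence entirely. Block endogenous peroxidase and use polymer detection, because kidney is rich in biotin. A spectral confocal is another option, with B6 as the reference for unmixing.

For the next batch, perfuse with PBS, halve the kidneys and fix in fresh 4% paraformaldehyde for about four hours at 4°C. Sink them in 30% sucrose before freezing in OCT. If you collect on a Friday, they can spend the weekend in cold sucrose. If you plan to add a growth-promoting allele, especially one inactivating the RB family, stain uninduced thymus for YFP and keratin too, since this line can recombine in thymic epithelium without doxycycline.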